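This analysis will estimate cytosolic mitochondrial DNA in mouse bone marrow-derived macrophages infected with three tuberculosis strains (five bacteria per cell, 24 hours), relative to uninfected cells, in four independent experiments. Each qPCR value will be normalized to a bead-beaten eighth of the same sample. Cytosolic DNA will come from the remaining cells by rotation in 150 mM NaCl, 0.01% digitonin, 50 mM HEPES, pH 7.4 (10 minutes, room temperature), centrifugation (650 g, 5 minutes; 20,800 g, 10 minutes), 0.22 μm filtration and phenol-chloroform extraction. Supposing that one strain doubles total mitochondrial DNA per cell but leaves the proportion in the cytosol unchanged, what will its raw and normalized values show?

The raw value measures the amount of mitochondrial DNA in the cytosolic extract, which depends on the number of cells, the total copies per cell and the proportion of those copies in the cytosol. With comparable cell numbers and recovery, doubling the total at a fixed proportion doubles the cytosolic copies. The same mitochondrial target also doubles in the bead-beaten eighth, so dividing one by the other cancels the increase. The one-to-seven split is common to all samples and drops out relative to uninfected cells.

Could digitonin open mitochondria and supply the signal itself? It would have to breach the inner membrane, since the DNA lies in the matrix. Digitonin acts on cholesterol, which is abundant in the plasma membrane and very scarce in that inner membrane, so 0.01% for ten minutes should leave the DNA enclosed. The mitochondria are then removed at 20,800 g. A small fractional leak shared by the samples would also scale with total mitochondrial DNA, leaving this comparison unchanged.

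The raw value will therefore be read as the amount of cytosolic DNA, and the normalized value as the share of the mitochondrial pool that it represents. Cells infected with this strain really would contain twice as much in their cytosol. Their raw value will be about twice that of uninfected cells, or roughly one qPCR cycle earlier, while their normalized value will be unchanged, at about 1.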